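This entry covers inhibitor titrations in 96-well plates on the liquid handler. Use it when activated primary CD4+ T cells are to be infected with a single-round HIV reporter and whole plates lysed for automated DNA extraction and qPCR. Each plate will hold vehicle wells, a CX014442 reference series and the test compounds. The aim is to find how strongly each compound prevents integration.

1. Seed two matched plates with replicate wells, and lyse one on day 3 and one on day 7. A lone late plate makes CX014442 look weaker, because untreated copies drop sharply over that interval while copies above its IC50 are maintained.
2. Include uninfected wells and reactions without Alu primers. These estimate background, including that from unintegrated DNA.
3. Run nested Alu-LTR qPCR, subtract background and normalize to CCR5, since wells contain different numbers of cells.
4. Divide mean day 7 copies by mean day 3 copies for vehicle and every dose of each compound. Keep the highest dose, because even raltegravir, which shows a fall at most doses, gives fairly stable counts at a high one.
5. Where ratios vary with dose, reject the late plate as a measure of initial integration, whatever the reason. Where they agree and signals exceed background, accept either plate, as shared loss cancels. Leave near-background comparisons undecided.
6. File both curves and enter day 3 inhibition as the result. It precedes the uneven loss and is our best current estimate, though not proven more accurate.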